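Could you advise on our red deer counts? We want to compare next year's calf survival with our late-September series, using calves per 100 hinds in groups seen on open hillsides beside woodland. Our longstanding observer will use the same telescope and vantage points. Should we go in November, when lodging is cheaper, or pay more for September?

Observer differences are the obvious concern, but you're keeping the same person. What catches my eye is that you count only what shows itself. If that subset changes between visits, you will attribute the change to the entire population. Brain imagers meet this in growing pigs, where labelled tissue ends up beneath the rim of a skull opening and seems to have lost its label. Your hillside is the opening, and mothers emerging from woodland could disguise a poor calf year.

I'd pay for September. In caribou, the observed ratio can increase across autumn despite calf losses, possibly because mothers join groups later. Red deer may differ, but don't assume that November errs low. If you must switch, first count repeatedly through several autumns to estimate the daily slope. Subtract slope × delay, and carry both confidence limits and sampling error into the comparison.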